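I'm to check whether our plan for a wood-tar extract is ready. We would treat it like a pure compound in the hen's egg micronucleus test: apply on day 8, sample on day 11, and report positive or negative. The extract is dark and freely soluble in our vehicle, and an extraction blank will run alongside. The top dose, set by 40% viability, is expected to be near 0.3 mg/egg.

Leftover extraction solvent is the obvious worry, but the blank covers that. I'm more interested in how early embryo death ends the dose series. A response that needs more material than its host can survive will never be seen. Here the tar's most lethal constituents would ration all the others, and I might clear an extract that contains genotoxins.

With pure compounds, day-8 negatives capped below 1 mg/egg can be false, benzo[a]pyrene being an example. Waiting a day can permit two- to tenfold higher doses and reveal the activity. That tolerance is unexplained and sparsely documented, so for a mixture I can only suspect it.

I'll add a branch before approving. If the extract is that toxic and negative, we repeat range-finding with a single day-9 application, extending above 3 mg/egg. That should show whether we gain any room. We then test three or more doses up to the new limit, with controls, and sample on day 11. I won't substitute repeated applications, which aren't known to improve detection.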